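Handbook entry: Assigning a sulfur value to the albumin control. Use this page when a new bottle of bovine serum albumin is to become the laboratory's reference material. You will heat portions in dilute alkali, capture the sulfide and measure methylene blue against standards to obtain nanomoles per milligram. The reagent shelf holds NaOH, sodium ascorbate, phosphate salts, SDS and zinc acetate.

1. Keep ascorbate out of the digest. A reductant looks helpful, but heat and alkali suffice, and 0.45 M ascorbate severely reduces recovery from albumin in 0.2 M NaOH at 80 °C. The mechanism remains uncertain and does not affect this instruction.
2. Combine 50 µL of albumin at 10 mg/mL with 100 µL of 0.4 M trisodium phosphate. At about 0.2 M final, phosphate roughly matches the yield of NaOH and is more repeatable.
3. Mix in 50 µL of 0.5 M SDS. It is intended to keep protein dissolved, although it has not been shown to improve the measurement.
4. Pipette in 15 µL of 10% zinc acetate while the tube is still unheated. Adding it afterwards sacrifices roughly 80% of the signal.
5. Cap and hold at 95 °C for 45 minutes to release the sulfide.
6. Collect the precipitate, wash away the digest and develop methylene blue.
7. Because ordinary disulfides may contribute, enter the bottle's value as alkali-labile sulfur.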